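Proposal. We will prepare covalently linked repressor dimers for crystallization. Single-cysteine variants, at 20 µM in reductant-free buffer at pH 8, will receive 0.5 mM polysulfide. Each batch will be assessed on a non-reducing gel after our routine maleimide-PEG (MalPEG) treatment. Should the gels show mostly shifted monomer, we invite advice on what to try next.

Review. Most readers would blame leftover DTT, but your buffer contains no reductant. My concern is that your quality check is itself a reaction, and delicate products can be converted while being measured. In unbuffered plant extracts, for example, arogenate turns into phenylalanine, which is then credited to the plant.

Here the perishable compound is the dimer you want. MalPEG treatment can convert it to PEGylated monomer, probably by breaking a sulfur bridge, so you could discard a completely crosslinked batch. Removal of the PEG by DTT would support sulfur incorporation without showing that the protein was ever a free persulfide.

Before altering the preparation, run three aliquots unboiled on non-reducing SDS-PAGE: unlabeled, with 1–5 mM MalPEG, and with MalPEG then excess DTT. Choose batches by dimer intensity over dimer plus monomer in the unlabeled lane.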